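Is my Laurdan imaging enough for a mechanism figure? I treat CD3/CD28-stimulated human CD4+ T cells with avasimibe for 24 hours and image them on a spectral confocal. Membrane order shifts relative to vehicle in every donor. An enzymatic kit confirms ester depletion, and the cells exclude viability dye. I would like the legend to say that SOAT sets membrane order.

For now, the legend can only say that avasimibe changes order. In these cells the drug also suppresses glucosylceramide synthase (GCS), so plasma membrane ceramide climbs and hexosylceramide falls, on a scale similar to that seen with the GCS inhibitor D-PDMP. Laurdan senses packing without identifying the lipid responsible, and your kit misses sphingolipids entirely.

Send plasma membrane fractions for measurement of both lipids. Within each donor, divide the treated hexosylceramide/ceramide ratio by the vehicle ratio. Results consistently under one point to reduced GCS activity.

Most importantly, image two more conditions alongside your existing pair: eliglustat, which inhibits GCS selectively, and pactimibe, a SOAT inhibitor that spares GCS. Titrate pactimibe to deplete esters as far as avasimibe does without harming the cells. A shift shared only by eliglustat favours GCS. One shared only by pactimibe, with steady sphingolipids, supports your legend. If both shift order, both pathways may matter.

Don't substitute D-PDMP for eliglustat, because it can itself trap cholesterol in lysosomes. The avasimibe evidence is limited and does not cover membrane order, so your own controls must decide.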